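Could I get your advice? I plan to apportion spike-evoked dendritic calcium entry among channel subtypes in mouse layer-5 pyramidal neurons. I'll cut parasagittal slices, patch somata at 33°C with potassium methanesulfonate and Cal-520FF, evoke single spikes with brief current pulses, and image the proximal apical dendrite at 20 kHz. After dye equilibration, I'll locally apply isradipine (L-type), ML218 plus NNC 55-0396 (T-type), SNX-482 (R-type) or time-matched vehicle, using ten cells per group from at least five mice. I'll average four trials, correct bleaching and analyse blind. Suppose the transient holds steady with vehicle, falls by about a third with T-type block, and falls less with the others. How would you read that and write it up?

The transient depends on both the available calcium channels and the dendritic spike that opens them, so I want to know whether anything here changes the spike or the readout. Cal-520FF buffers calcium, but its low affinity should keep the signal nearly linear. Methanesulfonate dialysis, illumination, solvent and the local puff could cause drift, but the steady vehicle response argues against them all.

The blockers are harder to clear. SNX-482 potently inhibits Kv4 potassium channels, especially Kv4.3, and A-type current helps restrain backpropagating spikes. A taller or broader spike would admit extra calcium through the remaining channels, hiding some of the R-type loss. A small fall therefore need not mean a small contribution.

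NNC 55-0396 could bias things the other way. It is a lipophilic mibefradil derivative that, at micromolar concentrations, risks inhibiting sodium and other calcium channels. A smaller dendritic spike would reduce entry through every subtype, all of which would be credited to T-type. Adding ML218 simultaneously provides no independent confirmation. Even selective block can reshape the spike by weakening calcium-activated potassium currents, although labs report mixed results on how calcium channel blockers alter dendritic spikes. Because application is local, a normal somatic spike would not exclude these effects.

For now, I would write that the T-type blocker mixture reduced the transient by about a third, with smaller net reductions after isradipine and SNX-482, and that N- and P/Q-type channels were untested. A T-type contribution is plausible, but I am fairly confident that treating these numbers as shares, or even a ranking, risks misleading readers. Before apportioning entry, I would make one addition: record the spike at the imaged site before and during each drug, by dendritic patch or voltage imaging. Where its height and width hold steady, the reduction can stand as an approximate drug-sensitive share. Where they change, it remains a mixed effect.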